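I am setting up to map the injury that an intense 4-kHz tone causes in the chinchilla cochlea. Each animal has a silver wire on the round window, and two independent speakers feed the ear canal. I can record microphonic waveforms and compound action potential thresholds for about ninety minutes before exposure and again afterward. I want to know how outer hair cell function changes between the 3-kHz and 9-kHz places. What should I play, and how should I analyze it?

Use a quiet probe to drive the hair cells and a louder suppressor to saturate one region. The part of the microphonic (CM) that vanishes comes from that region.

It is tempting to put both tones near the target frequency. However, phase rotates rapidly at the probe's peak, so currents there largely cancel. At 4 kHz, the residual is about 18 dB below the probe-alone CM, despite visible spectral ripples. With the probe an octave or so lower, cells at the suppressor's place act nearly together, and the residual is only about 8 dB down.

1. Step the suppressor from 3 to 9 kHz. Divide each frequency by 2.1 to get the probe, about 1.4 to 4.3 kHz.

2. Deliver the probe at 30 dB SPL and the suppressor at 55 dB SPL through different speakers. Modeling suggests that intense suppressors can hide lost amplification and blur location.

3. Record with and without the suppressor. Using complex amplitudes at the probe frequency, calculate CM(probe) − CM(probe + suppressor).

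4. For a residual D dB down, allow 2 × 10^(D/10) times the averages per condition to match single-tone quality. Expect about 13 times, compared with 125 for close tones, and choose a frequency spacing that fits your ninety minutes.

5. Repeat each recording and take half the difference as noise. Accept baselines at least 6 dB above it, with repeats agreeing within about 5 dB.

6. Examine phase for probes under 2 kHz, where steep slopes suggest neural pickup.

7. Repeat after exposure and plot the decibel change against suppressor frequency. Using probe frequency would misplace the injury by an octave. For a 35-dB threshold notch, expect a drop of roughly 15 dB.

The evidence is thin, so pilot the signal sizes and verify that the dip aligns with your threshold shifts and, if time allows, a second ratio.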